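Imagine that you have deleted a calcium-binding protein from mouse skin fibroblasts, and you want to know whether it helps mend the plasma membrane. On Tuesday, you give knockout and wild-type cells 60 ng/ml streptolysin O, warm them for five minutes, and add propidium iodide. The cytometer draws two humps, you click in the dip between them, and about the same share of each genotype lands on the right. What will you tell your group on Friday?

Tell them you don't know yet. Think about a cell that has closed nearly all its holes. It takes in a little dye, probably through the few that remain, and still lands left of your dip. You have just called it healed. The whole dim hump could slide right, or grow a shoulder, while your number barely moved.

So ask where unwounded cells end. For each genotype, inspect the live cells that saw no toxin, draw your line at their 99th percentile, and leave it there. Anything beyond it, above background, counts as incompletely resealed.

Then make the task harder, because five minutes after a gentle wound, even stragglers may have finished. Give them one or two minutes, put them on ice, and only then add dye. Do that from 50 up to 300 ng/ml, and compare where wild type first falters.

Will this always uncover something? The evidence is narrow, and findings elsewhere are mixed. Check for yourselves by imaging attached cells and confirming equal wounding without calcium.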